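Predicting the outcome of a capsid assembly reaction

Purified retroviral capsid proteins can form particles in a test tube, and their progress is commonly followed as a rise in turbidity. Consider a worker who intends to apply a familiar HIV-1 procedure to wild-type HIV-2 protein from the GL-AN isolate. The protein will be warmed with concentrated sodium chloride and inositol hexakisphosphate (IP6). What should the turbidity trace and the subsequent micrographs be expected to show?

The expected result is a nearly flat trace and few or no particles, even from healthy protein. Assembly of this protein depends on the anion. Sodium chloride can work at 3 M or above, but unreliably, whereas about 1 M sodium or potassium glutamate with IP6 initiates assembly in seconds to minutes. In glutamate, spheres predominate below pH 7, and cones and tubes at pH 7–8.

To obtain the latter, bring the protein to 200 µM in a final mixture of 1 M potassium glutamate, 50 mM potassium HEPES at pH 7.0 and 1 mM IP6. Allow one hour at 37 °C, and reproduce the complete recipe before adjusting it.

Because laboratories obtain differing results, test a single batch in 1 M sodium glutamate, 1 M NaCl and 3 M NaCl with all else constant. Monitor absorbance at 350 nm and verify order by electron microscopy, as aggregation also raises turbidity. Retain NaCl if the two 1 M salts give comparable rates and shapes, and adopt glutamate if particles appear there alone.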